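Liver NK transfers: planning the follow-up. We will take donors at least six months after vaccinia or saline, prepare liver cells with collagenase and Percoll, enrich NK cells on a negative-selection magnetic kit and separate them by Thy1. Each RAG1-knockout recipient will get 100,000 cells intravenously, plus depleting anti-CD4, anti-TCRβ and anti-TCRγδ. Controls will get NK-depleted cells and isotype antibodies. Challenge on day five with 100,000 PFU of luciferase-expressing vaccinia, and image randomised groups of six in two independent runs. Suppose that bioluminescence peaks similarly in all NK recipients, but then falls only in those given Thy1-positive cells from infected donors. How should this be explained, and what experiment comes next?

A transferred cell endures digestion, centrifugation and antibody labelling, then spends five days in a lymphopenic host. Handling or Thy1 ligation could activate it, but Thy1-positive cells from saline donors undergo the same treatment and fail to protect. Acute activation should also fade before challenge, whereas a state that has lasted six months can plausibly survive transfer.

Contaminating memory T cells are the more serious alternative, since they express Thy1, expand in RAG1-knockout hosts and would act after a delay. A rough 1% contamination would supply 1,000 T cells, only a fraction of them vaccinia-specific. These would then have to escape days of depleting antibodies, including anti-TCRβ, which covers CD8 cells. That is unlikely, although the NK-depleted, isotype-treated controls do not themselves demonstrate successful depletion.

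The best explanation is that vaccinia leaves a durable, transferable, memory-like protective state in Thy1-positive liver NK-lineage cells, possibly including ILC1s. Similar peaks suggest that infection establishes equally, and the later fall fits a small population needing time to expand, reach infected tissue and control the virus.

The next experiment should test specificity by transferring congenically marked Thy1-positive cells from donors primed with vaccinia, an unrelated virus or saline, then challenging with each virus under the same T-cell depletion. Tissue titres should confirm clearance, while flow cytometry, including intracellular CD3, should track donor expansion and check for escaped T cells. Protection only against the priming virus would support specific memory, while cross-protection would indicate broadly trained innate immunity.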